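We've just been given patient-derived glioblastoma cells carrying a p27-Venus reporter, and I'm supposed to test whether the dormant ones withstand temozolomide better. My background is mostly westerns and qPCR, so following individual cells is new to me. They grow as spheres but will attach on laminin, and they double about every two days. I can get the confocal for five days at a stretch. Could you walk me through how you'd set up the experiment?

I'd film the cells on laminin, classify them before adding temozolomide, and follow their reporter levels and fates. Temozolomide often kills only after two or more rounds of replication, so use your five days for one day of baseline and four of follow-up, then keep the plate for another two to three weeks.

First, check MGMT by western, since expressing cells may barely respond. Run a 10 to 14 day dose response from about 5 to 500 µM and pick a dose that roughly halves growth, ideally near the clinically relevant 10 to 50 µM. Dilute the drug just before use because it breaks down in medium, and match DMSO across wells.

Coat glass-bottom wells with 10 µg/mL laminin and seed at about 20% confluence two days ahead. A red nuclear marker such as H2B-mCherry makes tracking much easier because Venus disappears in cycling cells, but brightfield will do for manual tracking. Add a far-red death dye. Image every 15 minutes at 10x or 20x with low laser power, an open pinhole, autofocus, humidity, 5% CO2 and 37°C. Overlap neighboring fields, as these cells wander. Pilot overnight, and check that imaged cells grow like unimaged ones.

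Call cells dormant if they stay Venus-high without dividing throughout baseline, since ordinary G1 cells can be briefly positive. Check this against Ki-67 or phospho-Rb staining in a parallel well. Track with TrackMate in Fiji, aiming for 100 to 200 cells per group in both drug and vehicle, in each of three independent runs. Record divisions, deaths and lost tracks, and count each starting cell's family once. Plot the fraction of families surviving against their own vehicle controls.

DNA damage can also send cycling cells into dormancy, and if that protects them, your two groups will look misleadingly alike. This may be rare in your line, so count how many turn Venus-high and stay that way, compared with vehicle. If many do, also compare already dormant, newly dormant and Venus-low cells. Assign these at a fixed time, say 48 hours after dosing, and count only later deaths, since cells must live long enough to switch.

Dormant cells may simply die when they wake, so regrowth is the deciding test. Revisit the same fields after washout or, more easily, sort Venus-high and Venus-low cells, treat immediately, and compare sphere formation by limiting dilution, normalizing each to its vehicle control. Sorting tests only the starting state.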